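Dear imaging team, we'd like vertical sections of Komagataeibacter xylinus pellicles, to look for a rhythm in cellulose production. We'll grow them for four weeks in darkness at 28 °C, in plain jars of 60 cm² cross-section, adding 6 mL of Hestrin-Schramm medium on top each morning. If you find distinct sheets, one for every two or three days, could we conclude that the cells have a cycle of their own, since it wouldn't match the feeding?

We can cut those, but that conclusion wouldn't follow. Your record of growth is afloat, and you keep adding liquid over it. A layer like that can ride out an addition or two while gaining weight, and then go under, whereupon a new layer starts at the surface. Steady production can thus leave a periodic record, at an interval longer than that of the additions.

Your feed is 1 mm deep, and at that rate an unsupported pellicle gives way to a new one about every two or three days. You would be crediting the bacteria with a clock on the strength of repeated sinking.

Please add jars in which the first pellicle is anchored. Suspend woven stainless mesh from the rim so that it is level and can't shift, and fill until the meniscus sits on it. Ask for an aperture of about 1 mm, because the cellulose needs to grow into the weave. Mesh near 0.2 mm won't catch it, and 2 mm mesh keeps more of your sample when you peel. After the first pellicle appears, feed both sets identically. The anchored jars should give one cohesive piece, though bonded laminations are normal there. Send us both sets, and we'll check which boundaries slide apart.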